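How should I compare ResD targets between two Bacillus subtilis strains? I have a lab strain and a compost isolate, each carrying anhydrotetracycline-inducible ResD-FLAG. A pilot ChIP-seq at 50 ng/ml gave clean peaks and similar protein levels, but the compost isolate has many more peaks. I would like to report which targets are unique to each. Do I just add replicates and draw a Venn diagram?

Add a second dose for both strains, and measure phosphorylation. Similar protein levels can conceal a roughly fivefold difference in the phosphorylated fraction, which can mask sites in either strain. Your longer list might even come from the less phosphorylated one, since some regulators then gain non-promoter peaks.

1. Use 50 and 200 ng/ml, confirming by Western that ResD rises. The higher dose may recover sites in one strain while adding background in the other.
2. Run Phos-tag gels for all four conditions. Phospho-aspartate is labile, so keep extracts cold and unboiled, and include a heated control. Divide shifted signal by the sum of shifted and unshifted signals.
3. Multiply that fraction by abundance to anticipate which strain needs more induction. Don't use this rough guide to normalize reads.
4. Do replicated ChIP-seq on all four conditions together, with untagged and uninduced controls.
5. Apply one standard, such as enrichment above four and an irreproducible discovery rate below 0.05. A site is shared if each strain passes at either dose. Show the separate dose lists too.
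6. Compare enrichment at every site, splitting promoter from non-promoter peaks, and retry missing sites at a relaxed enrichment cutoff. Widespread weak peaks that grow with induction, especially over identical DNA, suggest a global activity difference. Opposite shifts in the two classes can also reflect phosphorylation. If signal stays poor, try another dose.
7. Treat even absence at both doses cautiously, because nobody has established that induction restores sites favored by low phosphorylation. Repeat ChIP-seq in a resE kinase mutant of the more phosphorylated strain, then examine remaining candidates for absent genes or promoter changes.

Finally, compare targets with resD mutant transcriptomes, as perhaps only a minority are directly regulated. High induction shows where ResD can bind, while weak binding at low induction may be physiological.

The two-dose evidence is narrow and correlational, and other labs' results are mixed, so use step 7 to check how ResD behaves.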